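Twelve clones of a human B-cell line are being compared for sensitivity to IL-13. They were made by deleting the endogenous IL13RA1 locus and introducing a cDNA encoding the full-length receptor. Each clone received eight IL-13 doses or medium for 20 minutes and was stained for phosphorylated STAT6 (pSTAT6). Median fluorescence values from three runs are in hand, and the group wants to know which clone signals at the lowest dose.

A pSTAT6 signal pools the activity of every receptor form able to trigger it. Human donors express both full-length IL-13Rα1 and varying amounts of a short-tailed isoform, IL-13Rα1-LOR1a, which supports phosphorylation while opposing later gene induction. Equal signals can then hide unequal responses, which is why donors are better ranked on next-day CD23 induction over a parallel untreated culture.

That argument requires a source of the short form. These clones have lost the native locus, and their cDNA encodes only the complete receptor. The truncated contribution is zero, so the ordinary analysis follows.

Measured fluorescence is background plus induced signal. At dose d, the response is therefore R(d) = median with IL-13 − median with medium.

Signaling saturates as the dose rises, so fit R(d) = Rmax × d^h / (EC50^h + d^h), where h describes steepness and EC50 is the half-maximal dose.

Fit each run separately, confirm that the curves plateau, and rank the clones by geometric mean EC50. Choose the lowest, treating differences within run-to-run scatter as ties.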